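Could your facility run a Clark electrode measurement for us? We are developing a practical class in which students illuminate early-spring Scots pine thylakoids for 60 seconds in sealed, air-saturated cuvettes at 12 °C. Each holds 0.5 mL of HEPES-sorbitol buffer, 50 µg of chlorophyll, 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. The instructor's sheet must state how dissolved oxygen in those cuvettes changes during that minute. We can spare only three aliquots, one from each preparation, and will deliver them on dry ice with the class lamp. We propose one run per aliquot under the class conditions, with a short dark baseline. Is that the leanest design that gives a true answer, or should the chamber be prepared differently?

A Clark electrode reports the net change in dissolved oxygen, with production and consumption combined. That would be a limitation if you wanted the water-splitting rate of photosystem II, but your sheet needs the net change itself, so the measurement matches the claim.

I would not assume the trace will rise. The quinone and ferricyanide normally support oxygen evolution, but early-spring pine can have strongly suppressed photosystem II, and light-driven oxygen uptake could offset or exceed what remains. Purging the chamber with nitrogen would make a small rise easier to see, but could also suppress that uptake and even reverse the result. Your students will use air-saturated buffer, so we should too. Inhibitors would likewise answer a different question.

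Sensitivity looks adequate. The buffer will hold roughly 300 µM oxygen, and a net rate of only 10 µmol per milligram of chlorophyll per hour would shift that by about 17 µM in your minute. The acceptors can support well over 100 µM of oxygen production, so exhaustion is unlikely with this material. Your dark baseline accounts for electrode consumption and steady drift, and one run from each preparation tests consistency better than three from a single batch. Shipping on dry ice should change little for aliquots already stored frozen.

What the dark baseline cannot reveal is a response to the lamp itself. The electrode is temperature sensitive, and illuminating the quinone mixture could also give a small signal. With a weak biological response, that could affect the apparent direction, and checking costs no thylakoids.

Yes, we can run your design as proposed: one run per aliquot, air-saturated at 12 °C, with a short dark baseline and your lamp at the class distance. We will add one illuminated blank of buffer and acceptors. I am confident this measures what the sheet needs, so write it from the three corrected traces, whether oxygen rises, falls or barely changes.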